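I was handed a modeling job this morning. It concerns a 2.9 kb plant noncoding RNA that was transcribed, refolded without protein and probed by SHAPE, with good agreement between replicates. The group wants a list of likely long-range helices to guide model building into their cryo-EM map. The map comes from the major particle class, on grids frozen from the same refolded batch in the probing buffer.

My first thought is whether the reactivities could hide anything I need. That happens when someone is hunting for functional pairings that form only briefly or with proteins. Those can be open in refolded RNA, so the restraints penalize them. For that job I would also take candidates from a fold without SHAPE and keep them despite reactive strands.

Here, though, the map shows the main population of the very batch that was probed, in the same buffer. I am being asked for the dominant in vitro structure, which is what the reactivities describe. A helix that exists only in a cell has no place in this density.

So I will run the usual SHAPE-directed fold on the full sequence, with m = 2.6 and b = −0.8 kcal/mol and no distance limit. I will rank long-range helices by pairing probability and count strongly reactive strands against them. I will flag uncertain regions, remind the group that standard folding omits pseudoknots, and send the list for fitting.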